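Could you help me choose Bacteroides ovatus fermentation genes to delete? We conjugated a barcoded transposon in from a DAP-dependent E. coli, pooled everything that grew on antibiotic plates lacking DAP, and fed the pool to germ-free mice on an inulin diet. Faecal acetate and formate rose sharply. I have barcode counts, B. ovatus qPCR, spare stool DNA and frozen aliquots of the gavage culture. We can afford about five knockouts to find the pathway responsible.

Before choosing genes, establish whose metabolites these are. Your donor can survive that selection and colonise germ-free mice, making both acids while remaining invisible to B. ovatus qPCR.

1. Spread the gavage culture on plates with and without DAP, and incubate in air to exclude Bacteroides.
2. Whatever grows, shotgun-profile the stool DNA, including germ-free, blank and donor-spiked controls. Verify E. coli hits with donor markers and culture.
3. If only B. ovatus appears, shortlist your genes. If the donor appears, first reproduce the increases with pure wild-type B. ovatus.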